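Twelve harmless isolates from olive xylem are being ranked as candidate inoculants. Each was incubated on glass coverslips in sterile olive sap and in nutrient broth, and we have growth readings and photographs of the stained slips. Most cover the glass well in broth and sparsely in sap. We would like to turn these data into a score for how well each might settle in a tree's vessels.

The usual approach divides staining by growth, which corrects for poor nutrition but assumes glass can stand in for a vessel.

Consider how a stained patch arises. Cells multiply, touch a surface, hold on and withstand rinsing. Dividing out multiplication leaves their grip on that particular surface. In sap, grip on glass may be severalfold weaker than on something resembling the cellulose-rich wall, and no arithmetic recovers the difference. The score therefore needs a wall-like surface.

Prepare carboxymethyl cellulose–dopamine by DMTMM coupling and dialysis. Treat coverslips overnight at 37°C with 0, 5, 10 or 20 mg/mL, adding 20 µL of 1 M NaOH per mL, then rinse three times. Incubate isolates in each liquid from OD600 0.1 for a day, tracking growth. Stain and photograph at least ten fields.

Score = stained area fraction with cells − stained area fraction on matching sterile slips.

Rank in sap on the coating that best separates cultures from blanks. This approach has little validation, so retain bare slips to see which isolates benefit.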